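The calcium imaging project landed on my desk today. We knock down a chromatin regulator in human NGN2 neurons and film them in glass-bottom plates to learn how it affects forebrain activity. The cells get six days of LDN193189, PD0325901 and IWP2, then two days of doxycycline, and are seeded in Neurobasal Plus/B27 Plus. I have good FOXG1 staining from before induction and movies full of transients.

What catches my eye is that the cells meet Plus on seeding day, after their only identity check. Neurons that young can still be redirected, and Plus pushes them posterior despite correct patterning. Retinoids are suspected, though unproven. This happens in the culture, so using a microscope instead of electrodes offers no protection, and posterior neurons will flash too.

I will keep the patterning ahead of doxycycline, where it works best. The change is to seed in ordinary Neurobasal with vitamin A-free B27 and our other additives, keep every feed retinoid-free for a week, and bring in Plus on the seventh day. That should preserve both regional identity and strong activity.

Since I cannot assume our line behaves like the few characterized ones, I will set aside wells that get Plus at once, after a week or never. At two weeks, I will look for FOXG1 and TBR1 in about four fifths of cells, and for low HOXA1 and PRPH. BRN2 and CUX1/2 would settle nothing, as unpatterned NGN2 neurons express them too.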